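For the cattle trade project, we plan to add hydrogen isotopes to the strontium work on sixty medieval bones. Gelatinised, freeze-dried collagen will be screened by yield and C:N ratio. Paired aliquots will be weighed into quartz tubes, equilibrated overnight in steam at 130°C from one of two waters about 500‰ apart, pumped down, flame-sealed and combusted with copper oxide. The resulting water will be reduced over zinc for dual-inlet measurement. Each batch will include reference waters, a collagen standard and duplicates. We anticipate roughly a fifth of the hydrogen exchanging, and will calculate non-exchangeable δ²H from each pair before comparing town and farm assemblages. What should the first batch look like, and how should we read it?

Our calculation assumes that the two aliquots end up differing only in the isotopic composition of an equally sized exchangeable pool. Lipids or humics could add foreign hydrogen, but the screening should catch gross contamination. Room moisture could overwrite the label, but pumping and sealing in the same tube leaves it little opportunity. Incomplete reduction over zinc should show in the reference waters.

The less certain step is what gelatin becomes overnight in steam at 130°C. It may partly hydrolyse, incorporating water, or collapse from an open foam into a glassy film that dries poorly. Labelled water could also linger on the quartz or copper oxide. All of it would join the combustion water and be counted as exchangeable hydrogen. If both aliquots retain the same proportion, the pairing largely removes it. If they differ, it does not, and an extra 1% of hydrogen lying 400‰ from the collagen shifts that tube by about 4‰. A few such percentage points could rival a town and farm contrast.

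We cannot say that this will happen, but two measurements always yield a solution, so a pair cannot expose the problem reliably. Our collagen standard might also dry more readily than degraded medieval gelatin. The planned duplicates can test this, provided they include the real material, and the apparent exchangeable fraction comes free with each pair.

We should keep the first batch to the reference waters, the standard and four collagen-rich bones, two from town and two from farm, with every collagen run as duplicate pairs. Partners should differ by about 100‰. If the fractions cluster near a fifth and corrected duplicates agree within roughly 3‰, we continue unchanged. Large or erratic separations would suggest retained water, while small ones would suggest incomplete exchange or stray moisture. In either case, the other fifty-six bones wait until equilibration and drying give repeatable pairs.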